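Aminooxyacetate is used to find out whether a particular enzyme supplies a bacterium's hydrogen sulfide. It attacks a cofactor that sulfide-consuming enzymes also need, which is probably why gas release sometimes rises. The result then says little about the intended enzyme.

Streptomycin is used to stop chloroplasts from making the proteins that repair light damage. It also delays clearance of the protective pigment zeaxanthin, although the clearing enzyme is made outside the chloroplast. Possibly that enzyme responds to the failed repair. Whether through shared chemistry or indirect coupling, each blocker reaches a process it was not chosen for.

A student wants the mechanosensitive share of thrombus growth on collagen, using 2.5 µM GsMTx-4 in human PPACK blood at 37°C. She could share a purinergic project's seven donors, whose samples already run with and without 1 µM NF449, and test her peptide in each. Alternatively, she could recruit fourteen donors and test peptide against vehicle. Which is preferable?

Her estimate rests on one blocker's selectivity, and a second action would shift every donor's result in a way that replication cannot average out. The unintended target here, corresponding to the sulfide consumers and the pigment enzyme, is the ATP-gated channel P2X1. Analogy cannot supply the direction, but it is known: this dose trims P2X1 calcium responses by about 40%, and P2X1 favours thrombus growth. Fourteen donors could give a more precise overestimate.

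She should share the seven, because NF449 blocks P2X1. Having checked that it eliminates the response to α,β-methylene ATP, she should compare NF449 plus GsMTx-4 with NF449 alone, donor by donor. The percentage lost is the P2X1-independent, GsMTx-4-sensitive component, and should be reported with NF449-treated volume as its denominator.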